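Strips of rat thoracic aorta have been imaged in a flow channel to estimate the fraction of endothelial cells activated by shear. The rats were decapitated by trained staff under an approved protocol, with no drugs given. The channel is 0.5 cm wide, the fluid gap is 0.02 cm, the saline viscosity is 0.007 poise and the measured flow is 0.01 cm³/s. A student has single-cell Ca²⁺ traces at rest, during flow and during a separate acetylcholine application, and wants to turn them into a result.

Start with the stimulus. Laminar flow Q between plates of width w and separation h has a parabolic velocity profile, whose gradient at the wall is 6Q/(wh²). Multiplying by viscosity η gives the shear stress. Here it is 6 × 0.007 × 0.01/(0.5 × 0.02²), or 2.1 dyn/cm².

A cell then appears responsive if it is alive, contains dye and converts that force into a Ca²⁺ rise. Applied acetylcholine checks the first two conditions but cannot establish the third. This gap matters after euthanasia with certain pentobarbital products, which can persistently suppress flow signalling in rat carotids while sparing the agonist response. These rats were killed physically and received no drugs, so there is no such carry-over to account for and no product to validate.

The ordinary calculation therefore follows. Set one threshold above resting noise, count the cells that cross it during flow, and divide by the number imaged. Do the same for acetylcholine. Summarise both percentages with the rat as the replicate, and report the first as the tissue's response at 2.1 dyn/cm².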